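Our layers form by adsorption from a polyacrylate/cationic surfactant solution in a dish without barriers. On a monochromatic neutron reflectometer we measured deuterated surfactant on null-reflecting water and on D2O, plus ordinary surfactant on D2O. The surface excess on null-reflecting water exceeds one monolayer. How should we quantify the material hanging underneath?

A quick global fit could return a coverage that describes none of your samples. Adsorbed layers can also change with isotopic composition, and two consistent curves cannot guarantee another. The direction and size for your mixture need testing.

Keep thicknesses and the monolayer, including bound polymer, common. For each contrast, simulate upward from zero coverage, then fit the hanging surfactant and its attached polymer independently of the other contrasts, letting both vanish. Prefer this to complete sharing only if it fits clearly better. Zero means unresolved, as deuterated surfactant barely shows against D2O.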